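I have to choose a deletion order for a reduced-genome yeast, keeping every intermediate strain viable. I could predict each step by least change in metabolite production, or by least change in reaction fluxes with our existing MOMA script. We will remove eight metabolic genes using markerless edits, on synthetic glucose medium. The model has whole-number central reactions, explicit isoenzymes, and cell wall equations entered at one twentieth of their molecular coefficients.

Running out of selectable markers would normally be the first concern, but markerless editing removes it. My concern is that a chain of decisions will hang on a cost assembled from quantities with freely chosen scales. Such a cost favours leaving the numerically large quantities alone, whether or not they matter more to the cell.

In this model the wall fluxes are inflated twentyfold, so changing them costs twenty times more under linear MOMA and 400 times more under the quadratic form. The script will tend to push disturbances into other pathways. I can't assign a sign to the growth error, but discrepancies accumulate over multiple deletions, and I have eight. I might reject a workable order or spend months building towards a dead intermediate.

I'll go with metabolite production. MOMA's viability calls can change with the mere scaling of an equation, while turnover stays fixed because coefficient and flux change inversely. After splitting reversible reactions, I'll total the production of each internal metabolite, keeping the cofactors, and minimize the summed absolute differences from wild type for each cumulative deletion set. This won't guarantee living strains, but it will take notation out of the choice. Before ordering primers, I'll multiply the wall coefficients by twenty, divide their bounds and reference fluxes likewise, and verify that each intermediate keeps its predicted growth and optimal distance.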